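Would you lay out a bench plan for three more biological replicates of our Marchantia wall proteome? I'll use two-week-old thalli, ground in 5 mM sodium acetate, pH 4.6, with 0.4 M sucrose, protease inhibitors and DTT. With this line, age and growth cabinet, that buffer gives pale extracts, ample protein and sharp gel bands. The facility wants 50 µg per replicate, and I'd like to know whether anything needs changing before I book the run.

Keep your buffer as it is. The time to change is when wall extracts darken, as those from five-week-old Marchantia tips do at pH 4.6 even with DTT. A 10DG column doesn't remove that color, so in that case you would try grinding with 10 mM TCEP, 20 mM DTT and PVPP. You already get pale extracts and good protein from the very material you will be using, so there is nothing for the extra ingredients to fix.

1. Grow three independent cultures under your normal conditions and harvest each at two weeks. Divide the protein you need by your usual yield per gram to find the harvest weight, allowing extra for an assay, a gel and handling losses.

2. Make the acetate and sucrose buffer and chill it. Add the protease inhibitors and your usual amount of DTT just before use, and confirm that the pH is 4.6.

3. Grind each replicate cold, using the same duration and the same ratio of buffer to tissue, so that handling adds as little variation as possible.

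4. Purify and wash the walls by your established procedure, keeping the three replicates separate throughout.

5. Extract the walls with your usual salt solutions. Spin down the wall material and collect the supernatants.

6. Desalt as you normally do, into a buffer that the facility accepts.

7. Measure the protein and run a small portion of each replicate on SDS-PAGE as your routine quality check, looking for the familiar band pattern.

8. Set aside 50 µg of each, and freeze the remainder in aliquots as a reserve.

Using the same procedure also keeps these samples comparable with your existing replicates. Book the run and prepare all three in your current DTT buffer.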